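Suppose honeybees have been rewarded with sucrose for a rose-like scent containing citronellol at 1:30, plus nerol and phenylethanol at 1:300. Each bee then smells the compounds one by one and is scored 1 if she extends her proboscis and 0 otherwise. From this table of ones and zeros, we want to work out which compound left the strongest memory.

As a simple model, let a bee respond when memory strength m times perceived intensity s exceeds a threshold T. Two memories give different scores only if T/s lies between them. At training concentrations, s can be so large that both exceed T/s and score 1. Reducing s raises this bar until the weaker memory fails. Therefore, also compare all compounds at a common dilution roughly tenfold below the lowest trained, here 1:3000. That factor is provisional, so pilot it, and confirm that untrained bees can learn and discriminate each compound there.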